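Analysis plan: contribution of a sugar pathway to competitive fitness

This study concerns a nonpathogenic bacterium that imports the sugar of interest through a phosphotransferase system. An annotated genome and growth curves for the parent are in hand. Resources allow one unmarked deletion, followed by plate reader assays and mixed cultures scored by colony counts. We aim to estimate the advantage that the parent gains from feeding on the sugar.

Choice of target. We will list each pathway step and search the genome for other proteins that could perform it. We will then delete, in frame, the earliest dedicated enzyme after import that lacks a plausible replacement. This decision matters most. A transporter mutant may still receive the sugar through another phosphotransferase system, pulling the estimated advantage toward zero. An enzyme mutant can err in the other direction if the sugar inhibits it, so sensitivity will be measured separately.

Verification of the block. Washed mutant cells will receive the sugar as their sole carbon source, alongside parent and no-carbon cultures. Readings will continue for about 72 hours, as weak utilization may be invisible for the first 48.

Response in broth. Each strain will be grown in replicate with and without the sugar. We define R as the area under the supplemented growth curve divided by the area under the unsupplemented curve. Departures from one will be judged against replicate scatter. For the mutant, a value near one will support a clean block, a higher value will suggest residual use, especially with acidification, and a lower value will indicate inhibition.

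Concentration. Inhibition will prompt a titration to find a concentration at which the parent gains and the mutant is unharmed.

Genetic controls. The mutant must grow normally on glucose and regain use of the sugar when complemented.

Primary outcome. Competitions will run with and without the sugar, with another carbon source supplied as needed. The competitive index is the final mutant-to-parent ratio divided by the initial ratio, and it should be close to one in sugar-free medium. If inhibition persists, we will report a combined effect of lost nutrition and sugar sensitivity.

Limits. The targeting rule rests on sparse evidence, which is why these checks precede competition. They can reveal residual growth or inhibition, but cannot identify a second transporter or prove that sugar phosphate accumulates.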